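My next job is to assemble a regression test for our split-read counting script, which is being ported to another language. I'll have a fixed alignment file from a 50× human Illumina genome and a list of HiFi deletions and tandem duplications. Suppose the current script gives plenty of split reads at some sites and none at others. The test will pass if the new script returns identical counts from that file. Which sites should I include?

The pass criterion is agreement between two scripts reading the same alignments. Whatever happened during sequencing is already fixed in that file and reaches both versions equally.

A zero would need more thought if I were using it to argue that a junction matches the reference, since a distinctive junction can also lack correctly sequenced reads. My test makes no claim about why any count is low, so an ordinary comparison with saved output will do.

I want both variant types and the full range of counts. Sites with many split reads will reveal whether the port loses records. Sites with none will reveal whether it counts records it should ignore, or fails on an empty result. Sites with one or two will help expose an accidental minimum-count filter.

I'll keep the whole list, freeze the input file and settings, and save the current script's output as the expected result. Then I'll run the port, compare the counts site by site, and fail the test on any difference.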